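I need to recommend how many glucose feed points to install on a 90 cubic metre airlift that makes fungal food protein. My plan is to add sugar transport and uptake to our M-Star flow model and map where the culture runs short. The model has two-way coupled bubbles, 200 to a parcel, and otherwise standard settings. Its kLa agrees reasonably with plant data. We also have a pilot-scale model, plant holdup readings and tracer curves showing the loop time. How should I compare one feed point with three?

Settle the circulation before adding sugar, because starvation depends on how long a trip round the loop takes relative to uptake. M-Star has used a default third-law coupling exponent of n = 0.5, with each parcel exerting N^n single-bubble forces. Your 200 would count as about fourteen. That could more than halve the velocity relative to individual tracking and make extra feed points look necessary. Your kLa offers little reassurance, as slow circulation preserves bubble area by retaining gas.

First, confirm the setting and change it to n = 1 in the pilot model. This achieves far more than shrinking the parcels.

Second, take the lowest parcel count you can run routinely, since large counts bias kLa for dwindling savings.

Third, benchmark that case against N = 1, judging averaged velocity, holdup and kLa one at a time.

Fourth, carry full coupling to the plant model and inspect it for surface instability and cell gas fractions exceeding one. Concentrated forces may oblige you to drop to about 0.9. The liquid then receives N^(n−1) of the force, just under 60% at N = 200.

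Fifth, if you do drop below 1, repeat the plant run at several parcel sizes and fit mean velocity to U = U₁N^β. Use U₁ only as a loose guide to individual tracking, and don't borrow β from the pilot.

Sixth, validate the chosen N and n together against plant loop time and holdup. Real swarms may behave somewhat like reduced coupling in a heavily gassed vessel, though this is not well established, so let your measurements decide. A matching mixing time alone won't verify the flow near an inlet.

Now add uptake and compare one feed point with three at equal total feed. Repeat with any other pairing of N and n that fits the plant data. If the preferred layout changes, get local velocity measurements before ordering pipework.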